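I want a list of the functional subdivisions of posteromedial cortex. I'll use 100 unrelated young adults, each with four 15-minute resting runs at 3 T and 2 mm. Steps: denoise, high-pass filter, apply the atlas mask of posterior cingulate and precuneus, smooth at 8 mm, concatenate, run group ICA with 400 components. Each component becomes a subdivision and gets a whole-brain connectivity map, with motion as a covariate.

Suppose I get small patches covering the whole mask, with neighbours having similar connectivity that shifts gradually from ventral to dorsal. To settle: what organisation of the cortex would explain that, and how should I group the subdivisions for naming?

Four hundred components is too many for this mask. Roughly 50 cm³ smoothed at 8 mm holds on the order of 100 resolution elements, so ICA will split smooth signal and noise into patches whatever the true organisation. Neighbours share signal, so their connectivity will look similar. The overall ventral-to-dorsal difference may be real, but smoothing makes even sharp borders look gradual, so this cannot distinguish a gradient from discrete areas.

I shouldn't name these patches. I'll rerun with minimal surface smoothing at about 5–30 components, keep those that reproduce across independent halves of the participants, and name them anatomically. Unsmoothed connectivity profiles can then test for abrupt borders.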